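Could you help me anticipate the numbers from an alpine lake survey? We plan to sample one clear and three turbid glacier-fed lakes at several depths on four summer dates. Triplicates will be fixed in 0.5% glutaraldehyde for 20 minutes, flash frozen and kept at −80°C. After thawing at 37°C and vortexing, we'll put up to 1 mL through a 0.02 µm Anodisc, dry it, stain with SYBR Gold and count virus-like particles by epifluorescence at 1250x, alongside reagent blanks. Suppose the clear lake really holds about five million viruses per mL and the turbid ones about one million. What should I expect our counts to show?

Let's first put the viruses on the filter. With roughly 2.5 square centimetres of filtering area, 1 mL at one million per mL gives about 40 particles in a 100 by 100 µm grid, and five million gives about 200. Both are countable against clean blanks.

We also collect glacial flour, which could hide viruses or add background specifically in the turbid lakes. To create a fivefold difference by itself, it would have to conceal 80% of them. We aren't given the sediment load, but as a rough example, 30 mg/L puts 30 µg on the filter. As micrometre-sized grains, that covers around 5 to 10% of its area. We would expect a modest loss, with some additional undercounting of viruses attached to grains. Severe masking becomes plausible at hundreds of milligrams per litre, when we would see a crowded filter and could use a smaller volume. Even 0.25 mL leaves about ten viruses per grid.

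Could storage erase the signal? Viruses disappear from counts during prolonged refrigeration in aldehyde, but brief fixation, flash freezing and storage at −80°C largely avoid this. Remaining losses should be small and broadly shared between lakes.

So we should expect counts near, or somewhat below, the true values: roughly four to five million virus-like particles per mL in the clear lake and 0.7 to one million in the turbid lakes. The approximately fivefold contrast should show clearly, perhaps slightly exaggerated in the siltiest samples.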